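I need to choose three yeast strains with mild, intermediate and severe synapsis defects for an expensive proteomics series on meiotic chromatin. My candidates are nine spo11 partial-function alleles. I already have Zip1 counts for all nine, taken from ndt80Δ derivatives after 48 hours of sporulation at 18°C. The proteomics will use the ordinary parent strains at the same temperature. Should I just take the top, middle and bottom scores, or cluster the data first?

Remeasure synapsis in the parent strains before choosing. Two days of ndt80 arrest can lift a severe allele from rare fragments to synaptonemal complex in most nuclei, yet leave another nearly unchanged. Your apparently mild strain could be severe in the cultures you send for proteomics. Neither clustering nor normalizing to wild type repairs a bias that differs by allele.

1. Follow each homozygous NDT80 parent through sporulation at 18°C, and find when Red1-positive nuclei and synapsis peak. In a slow background, look around 30 hours.
2. At that time, co-stain for Red1 and Zip1, and examine at least 100 nuclei chosen by Red1.
3. Record zero or one Zip1 line as negative, two or more as partial, and nucleus-wide lines as full.
4. Rank by (partial + full) / Red1-positive nuclei, and use full / (partial + full) to describe completeness.

Then pick three well-separated alleles whose order persists at neighboring times and roughly matches physically measured crossovers in unarrested cells. Keep the old counts as a record of which mutants can synapse given extra time.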